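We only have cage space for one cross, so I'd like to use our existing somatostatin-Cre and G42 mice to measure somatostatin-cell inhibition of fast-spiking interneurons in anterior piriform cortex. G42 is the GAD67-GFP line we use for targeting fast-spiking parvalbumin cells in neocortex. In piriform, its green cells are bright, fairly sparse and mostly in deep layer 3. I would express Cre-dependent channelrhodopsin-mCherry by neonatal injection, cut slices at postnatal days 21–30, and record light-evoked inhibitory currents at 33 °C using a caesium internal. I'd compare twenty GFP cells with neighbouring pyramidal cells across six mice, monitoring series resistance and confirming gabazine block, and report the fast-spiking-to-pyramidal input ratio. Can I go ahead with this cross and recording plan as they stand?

I need two things for this ratio: comparable inhibitory currents, and confidence that the green cells are fast-spiking. On the currents, neonatal injection will give variable opsin expression, but neighbouring pyramidal cells provide a local reference. Series resistance is monitored, and gabazine would expose any direct photocurrent from Cre expression in a recorded cell. Twenty cells across six mice is reasonable for a first estimate.

That leaves identity, which rests on G42 behaving in piriform as it does in neocortex. G42 is a GAD67 transgene, so its preference for parvalbumin cells comes from how that particular insertion is expressed, with no parvalbumin promoter to enforce it. I can't assume the same selectivity in three-layered olfactory cortex. Bright, sparse cells in deep layer 3 could be fast-spiking, but that layer also contains regular-spiking and other multipolar interneurons. Nothing stated distinguishes them.

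Would the recordings reveal a mismatch? Caesium blocks the potassium channels that make fast spiking possible, so I would lose the defining evidence in every cell. I could obtain a clean, reproducible ratio and attach it to the wrong cell type. Parvalbumin staining would help, but it would not establish firing behaviour, and weak staining at this age would be ambiguous.

A potassium internal throughout would allow cell-by-cell classification, at some cost to voltage clamp. However, if few green cells proved fast-spiking, I would find out only after using the single cross. The G42 mice are already available, so the question can be answered beforehand without another breeding cage.

I would therefore hold the cross for one short check. Record about fifteen green cells in anterior piriform from two or three existing G42 mice, as near the planned age as possible, using potassium gluconate and looking for narrow spikes and sustained high-frequency firing with little adaptation. If nearly all qualify, run the cross and caesium recordings as planned. If they do not, GFP alone cannot define the fast-spiking group, and I would not commit the cage to this design.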